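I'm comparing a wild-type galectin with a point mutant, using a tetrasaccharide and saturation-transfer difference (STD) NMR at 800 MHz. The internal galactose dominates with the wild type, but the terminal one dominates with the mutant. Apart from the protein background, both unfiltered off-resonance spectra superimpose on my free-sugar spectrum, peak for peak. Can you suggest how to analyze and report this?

A hasty dismissal of this shift as an artifact would discard a real difference. Apparent shifts can arise when binding exchange selectively broadens a residue until its STD vanishes. Your spectra superimpose on the free sugar's, so the internal galactose remains fully measurable.

Go ahead with standard maps. Calculate (I_off − I_on)/I_off for each resolved proton, preferably take initial build-up slopes, and set the strongest to 100% for each protein. Compare the patterns and, if the difference exceeds your measurement error, report relatively greater terminal contact in the mutant.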